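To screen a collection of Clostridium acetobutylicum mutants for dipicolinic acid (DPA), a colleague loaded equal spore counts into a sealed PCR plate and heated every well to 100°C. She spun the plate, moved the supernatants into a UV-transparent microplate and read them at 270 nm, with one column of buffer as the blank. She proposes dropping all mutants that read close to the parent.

This cutoff could discard the very mutants she wants. A plate reader cannot distinguish DPA from proteins or nucleotides at one wavelength, so a DPA-free strain may read high without any heating.

She should split each preparation between two plates, heat one for an hour and leave its twin at 37°C. After spinning, she should subtract the readings well by well, because the parent's background cannot stand in for a mutant's. Before dropping any strain, she should confirm both plates by terbium fluorescence, using 270 nm excitation, 545 nm emission and DPA standards.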